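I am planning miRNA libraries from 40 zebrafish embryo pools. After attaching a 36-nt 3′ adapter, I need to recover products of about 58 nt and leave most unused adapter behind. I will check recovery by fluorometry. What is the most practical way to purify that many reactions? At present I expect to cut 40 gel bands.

Ligation with excess adapter leaves two species about 20 nt apart, both too small for standard SPRI selection. Adjusting isopropanol at 7.5% PEG separates them, since shorter strands need more alcohol to bind.

Aim between their half-recovery points by combining 50 µl of sample, 87 µl of beads in 20% PEG and 95 µl of isopropanol, giving 41%. That setting comes from DNA and may shift for RNA, so measure each species' recovery separately in your buffer at 38%, 41% and 44%. Lower favours purity, and higher favours yield. If one separates them adequately, skip the gels.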